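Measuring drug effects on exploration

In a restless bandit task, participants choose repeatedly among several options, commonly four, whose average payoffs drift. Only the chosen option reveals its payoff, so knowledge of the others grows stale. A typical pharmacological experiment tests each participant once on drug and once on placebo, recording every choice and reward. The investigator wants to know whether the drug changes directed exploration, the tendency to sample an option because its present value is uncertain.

The usual analysis combines expected reward, an uncertainty bonus and a bonus for repeating the previous choice. Its flaw is that people also repeat choices from several trials back, regardless of reward. Those options have low uncertainty, so the model reads the leftover perseveration as uncertainty avoidance. A drug that weakens perseveration then appears to raise exploration, which can conceal a real fall. Model the whole choice history instead.

1. Track each option's expected reward μ with a Kalman filter.

2. Start a choice trace H at zero each session. After every choice, update all options by H_i ← H_i + α(1[i was chosen] − H_i). Estimate α between 0 and 1. Smaller values mean longer memory, and α = 1 restores the usual model.

3. Let U_i count the distinct other options sampled since i was last chosen, giving unsampled options the maximum.

4. Using values held before the choice, compute P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where β is inverse temperature, φ is directed exploration and ρ is perseveration strength.

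5. Estimate hierarchical drug shifts on β, φ, ρ and logit α. The group shift in φ is the target, but both trace parameters must be free to shift, because a drug may alter the strength or the duration of perseveration.

6. Within each condition, cross-validate all four pairings of trace or previous-choice bonus with count or Kalman uncertainty. The count can fit as well or better, but is a provisional default. With two options it merely identifies the previous choice, so use another measure.

7. Regress choices on lagged choices and rewards. Choice effects beyond lag one support the trace, whereas α near 1 in both conditions favours the simpler model.

8. Check parameter recovery, confirming that simulated shifts in only ρ or α do not reappear in φ.

The trace's better fit is well supported, but evidence that it changes drug estimates is thin. Report the exploration shift under every model, remembering that φ's units depend on the bonus.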